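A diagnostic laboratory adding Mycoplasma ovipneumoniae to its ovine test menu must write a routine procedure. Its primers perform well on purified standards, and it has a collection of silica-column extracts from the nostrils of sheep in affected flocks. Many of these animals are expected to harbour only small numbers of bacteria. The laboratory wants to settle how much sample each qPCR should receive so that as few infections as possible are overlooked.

The customary choice is undiluted eluate, on the reasoning that more template means better detection, but this assumes the column has removed all inhibition. Extracts from sheep nostrils can suppress amplification completely, and a tenfold dilution may detect several times more infected animals.

Decide by running the whole collection in pairs, one well neat and one at 1:10. Do not limit the exercise to known positives, because that excludes the samples most affected. Accept specific product in either well, verifying the melt peak in dye assays. Then count the samples detected only after dilution and those detected only without it, and favour whichever condition finds more.

As supporting evidence, an uninhibited sample should appear about 3.3 cycles later when diluted. A much shorter lag, or an earlier signal, shows inhibition. The benefit is poorly established across master mixes, and neat DNA remains preferable if lags are normal and dilution rescues nothing.

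Finally, specify nasopharyngeal sampling where practical. It collects more target with less background DNA, whereas nasal swabs can miss most carriers at either concentration.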